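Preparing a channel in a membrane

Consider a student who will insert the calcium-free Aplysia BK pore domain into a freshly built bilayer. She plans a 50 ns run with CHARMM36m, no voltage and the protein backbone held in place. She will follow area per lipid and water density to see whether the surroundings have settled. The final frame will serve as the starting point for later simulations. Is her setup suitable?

It is. Holding this backbone causes trouble when current is used to assign a functional state, because the held pore stays wet and conducts like an open one. Her run only prepares the surroundings, and no current or state will be inferred from it. Water and lipids need to settle before the protein moves, or poor initial packing can distort it. She should minimise the energy, run the 50 ns with restraints as planned, confirm that both quantities have levelled off, and save the frame.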